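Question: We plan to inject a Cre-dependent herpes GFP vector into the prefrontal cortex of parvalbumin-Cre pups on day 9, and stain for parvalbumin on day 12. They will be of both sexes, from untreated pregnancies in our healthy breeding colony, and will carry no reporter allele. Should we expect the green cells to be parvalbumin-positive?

Best answer: You are selecting cells through Cre and identifying them through a separate protein, and the two can disagree when an insult shuts a marker down. After prenatal valproate, for instance, some neurons lose detectable parvalbumin transcript and protein but keep Cre. A fast virus delivered promptly can label them, and staining for Cre at the injection age shows which are within reach.

That requires something to suppress the marker, however, and your pups are healthy and unexposed. Under those conditions the driver is highly specific, and prefrontal parvalbumin can be counted by days 10 to 12.

So yes, expect nearly all green cells to stain. Three days is enough for this vector. Collect on day 12 as planned, and report the percentage of overlap in the ordinary way.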